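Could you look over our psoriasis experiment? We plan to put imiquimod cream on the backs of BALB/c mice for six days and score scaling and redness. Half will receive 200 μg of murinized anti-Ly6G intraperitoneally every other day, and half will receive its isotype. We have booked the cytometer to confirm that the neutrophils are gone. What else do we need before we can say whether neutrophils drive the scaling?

Use that booking to count monocytes too. In skin inflammation caused by the phorbol ester TPA, your antibody clears neutrophils but also raises blood monocyte numbers. Whether it does so under your imiquimod protocol needs checking, because a neutrophil stain alone would look perfect even with two populations altered.

Sample blood 24 hours after each injection, and digest the treated skin at the endpoint with counting beads added. Identify neutrophils without Ly6G, which the injected antibody masks. Compare absolute numbers of both cell types with the imiquimod-treated isotype group. Percentages will mislead you, since removing neutrophils enlarges every other share.

If neutrophils are gone and monocyte numbers closely match controls, keep your regimen. If monocytes increase at either site, repeat with the original rat 1A8 and its own isotype. In the TPA model, that version depletes less fully, with no detectable monocyte gain. Verify substantial skin depletion and steady monocytes in your mice, and remember that surviving neutrophils weaken a negative result.

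If scaling responds alike to both antibodies, treat extra monocytes as an unlikely cause. If the results conflict or either check fails, hold the claim and move to genetically neutropenic mice, counted the same way.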